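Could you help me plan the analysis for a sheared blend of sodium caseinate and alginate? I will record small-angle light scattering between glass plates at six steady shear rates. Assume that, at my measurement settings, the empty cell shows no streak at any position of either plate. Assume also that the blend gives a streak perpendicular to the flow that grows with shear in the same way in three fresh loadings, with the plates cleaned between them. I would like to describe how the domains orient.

A streak in that direction is misleading when the fixture or optics produce it themselves, which they can do at some plate positions and not at others. In the case you describe, the empty cell is clear at every position under the same settings. The streak also returns after cleaning and reloading, and it tracks shear reproducibly. You can therefore use the ordinary structural analysis.

1. Keep the beam position, polarizers, exposure and gain the same for all six rates, and make sure that the brightest pattern does not saturate the camera.

2. For each loading, record the blend at rest, then record frames at each rate once the pattern has settled.

3. Subtract the background, locate the beam center, and define the local flow direction as φ = 0°.

4. Choose one band of scattering vectors outside the beam stop. Use q = (4πn/λ) sin(θ/2), where n is the sample's refractive index, λ is the vacuum wavelength and θ is the scattering angle within the sample.

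5. Average over that band at each azimuth to get I(φ). Keep the whole circle, because the sectors near 90° and 270° hold the signal you want.

6. With equally spaced angular bins, calculate A = −Σ I(φ) cos(2φ) / Σ I(φ). This is zero for an isotropic pattern and approaches one as the light concentrates perpendicular to the flow.

7. Plot A against the shear rate at the beam's radius, since the rate varies across parallel plates. Show the mean and spread of the three loadings, with the resting value for reference.

Leave the streak unmasked, and interpret a rise in A as domains becoming more elongated or better aligned along the flow.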